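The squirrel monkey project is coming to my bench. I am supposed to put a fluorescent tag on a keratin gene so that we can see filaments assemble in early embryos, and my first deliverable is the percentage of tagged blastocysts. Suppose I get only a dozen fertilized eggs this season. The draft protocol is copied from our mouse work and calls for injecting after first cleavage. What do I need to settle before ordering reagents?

The share of positive embryos depends on injection stage, and the best stage differs between species. Mice do better at two cells than at one. Cynomolgus embryos targeted at CDX2 do much worse at two cells, and worst at four, even with every blastomere injected. That order is untested for a squirrel monkey keratin, but it gives me good reason to start with zygotes.

The draft also leaves POLQ-dependent end joining free to compete for the cut ends. Transient CasRx knockdown of POLQ adds around 25 percentage points in cynomolgus embryos, so I will include it, with four guides designed against the squirrel monkey transcript.

I need a purified PCR donor with arms near 800 bp. My 10 µl of RNase-free mix will hold donor, Cas9 mRNA and CasRx mRNA at 100 ng/µl each, with the sgRNA and each POLQ guide at 50 ng/µl.

I'll order those reagents and rewrite the draft so that all twelve eggs receive 1–3 pl as soon as I see two pronuclei.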